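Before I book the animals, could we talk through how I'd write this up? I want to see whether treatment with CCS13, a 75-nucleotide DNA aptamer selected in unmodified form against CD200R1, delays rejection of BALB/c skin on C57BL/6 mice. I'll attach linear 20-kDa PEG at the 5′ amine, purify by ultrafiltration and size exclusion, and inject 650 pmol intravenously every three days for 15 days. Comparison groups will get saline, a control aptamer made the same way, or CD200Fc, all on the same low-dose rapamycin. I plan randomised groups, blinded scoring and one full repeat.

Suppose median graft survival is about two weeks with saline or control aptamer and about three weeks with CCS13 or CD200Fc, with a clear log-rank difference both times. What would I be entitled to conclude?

The first thing I notice is that CCS13 was selected without PEG, and a 20-kDa chain could disturb its folding or obstruct binding. But that would push towards no effect. If the conjugate adds a week of graft survival twice over, enough activity has evidently survived. Could PEG, DNA in general or something left from preparation be responsible? Your control aptamer shares those and behaves like saline, and every group gets the same rapamycin. So the modification doesn't trouble that result.

With randomisation, blinded scoring and a full repeat, you'd be entitled to say that PEGylated CCS13 delays rejection in a sequence-dependent way. I'd write: "In C57BL/6 mice receiving low-dose rapamycin, PEGylated CCS13 extended median BALB/c skin graft survival from about two weeks to about three, compared with saline or control aptamer, in two independent experiments."

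You can add that the delay was similar in size to that with CD200Fc, consistent with CD200R1 agonism. Give the survival curves, group sizes and log-rank results for each run.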